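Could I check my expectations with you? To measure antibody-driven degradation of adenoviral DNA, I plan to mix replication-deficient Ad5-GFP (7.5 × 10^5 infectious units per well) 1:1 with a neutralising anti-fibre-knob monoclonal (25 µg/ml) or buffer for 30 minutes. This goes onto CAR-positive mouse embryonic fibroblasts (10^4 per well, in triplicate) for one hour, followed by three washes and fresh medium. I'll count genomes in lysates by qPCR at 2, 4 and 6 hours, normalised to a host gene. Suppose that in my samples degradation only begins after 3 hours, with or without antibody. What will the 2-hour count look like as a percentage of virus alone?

Ad5 attaches to these cells by binding CAR with its fibre knob, and neutralising anti-knob antibodies generally block that step. After mixing you have roughly 80 nM antibody, a large excess over knobs, so most virions should fail to attach and leave in the washes. Some may enter through integrins, but inefficiently. Since qPCR counts only what stays with the cells, virus that never bound will look just like virus that was destroyed.

So I'd expect the 2-hour count to be well below 100%, perhaps a tenth as a rough guess, before any degradation. Express later counts against each condition's own 2-hour value, or better, use an anti-hexon antibody that permits entry.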